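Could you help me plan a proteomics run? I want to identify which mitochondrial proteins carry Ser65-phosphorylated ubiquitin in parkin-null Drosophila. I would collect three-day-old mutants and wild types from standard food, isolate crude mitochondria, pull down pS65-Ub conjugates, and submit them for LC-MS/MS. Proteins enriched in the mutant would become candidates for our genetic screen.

Change the input to your pull-down. Untreated parkin nulls accumulate plenty of pS65-Ub, yet their crude mitochondrial fractions show no substantial excess by blot or mass spectrometry. The disrupted mitochondria that bear the mark might separate into material you throw away. Your candidate list could therefore omit the proteins you most want.

1. Bead-beat 5–20 flies per 180 µL of cold RIPA with protease and phosphatase inhibitors, adding a deubiquitinase inhibitor for the pull-down. Use three 10-second bursts, cooling between them.
2. Leave on ice for 10 minutes. Clear at 21,000 × g for 5 minutes, then respin the supernatant for 10.
3. Blot 30 µg to confirm the mutant's excess, with Pink1 nulls as the negative control.
4. Pool lysates, check that your capture reagent works in this buffer, and pull down from all three genotypes. Sort the hits by mitochondrial annotation afterwards.

Fractions qualify as input only if they retain the excess when blotted beside lysates of the same batches, at equal protein and exposure. For this run, use whole-fly lysate.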